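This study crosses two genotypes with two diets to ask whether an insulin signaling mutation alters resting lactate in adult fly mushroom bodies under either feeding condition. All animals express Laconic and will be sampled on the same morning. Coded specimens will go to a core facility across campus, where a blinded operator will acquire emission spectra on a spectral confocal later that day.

Live acquisition would stagger sampling and is unnecessary, because brief cold fixation preserves relative resting differences. Brains will be dissected in PBS, fixed in ice-cold 4% paraformaldehyde for 30 minutes, and mounted identically. We will unmix the spectra and compare genotypes within each diet, using one YFP/CFP value per brain for each lobe. Higher values will indicate less lactate, and only direction will be claimed. Because validation is limited, null results will be interpreted only if identically processed brains pre-exposed to 40 mM lactate show lower ratios than PBS controls.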